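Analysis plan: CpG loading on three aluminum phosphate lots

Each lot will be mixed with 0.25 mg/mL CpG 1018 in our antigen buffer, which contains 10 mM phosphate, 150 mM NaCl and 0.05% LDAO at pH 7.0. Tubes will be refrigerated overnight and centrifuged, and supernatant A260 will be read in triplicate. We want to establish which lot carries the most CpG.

Because aluminum phosphate is negative, we will treat partial depletion as suspected detergent incompatibility. This LDAO level can remove unbound CpG, apparently by precipitation, even from clear, neutral saline. An aluminum-free control in the same buffer would conceal that loss by sharing it.

Since laboratories' results differ, we will first process aluminum-free CpG with and without LDAO and divide the former supernatant concentration by the latter. Only if this ratio equals one within replicate error will we rank lots by 1 − (sample/control). Otherwise, we will reduce LDAO and retest.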